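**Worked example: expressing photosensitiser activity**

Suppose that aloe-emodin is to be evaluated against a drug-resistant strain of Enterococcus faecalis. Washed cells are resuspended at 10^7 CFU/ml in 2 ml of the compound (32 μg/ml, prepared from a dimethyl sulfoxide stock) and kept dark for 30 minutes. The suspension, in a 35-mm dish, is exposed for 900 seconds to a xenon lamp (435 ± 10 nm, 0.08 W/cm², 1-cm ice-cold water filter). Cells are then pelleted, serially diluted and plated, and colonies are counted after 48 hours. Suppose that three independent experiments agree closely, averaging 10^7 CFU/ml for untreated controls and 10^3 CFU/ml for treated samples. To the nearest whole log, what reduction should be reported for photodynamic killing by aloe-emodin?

Let's start with the arithmetic. We go from 10^7 to 10^3 CFU/ml, a fall of four logs. Since the comparison is with untreated cells, we should ask whether anything besides photosensitisation could supply half a log or more.

Could the light do it alone? We deliver 0.08 W/cm² for 900 seconds, or 72 J/cm². Blue light kills mainly by exciting endogenous porphyrins, but E. faecalis does not synthesise haem and is comparatively tolerant. Its flavins absorb here, but we would expect little killing at this dose.

What about heat? The dish covers roughly 10 cm², so it receives about 0.8 W, with infrared already filtered out. The shallow yellow solution absorbs only part of that and loses heat throughout, giving a rough rise of ten degrees or so. From room temperature, that leaves us far below the 55 to 60 °C needed to kill enterococci quickly.

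Could the compound or solvent act in the dark? Anthraquinones can inhibit growth, but 45 minutes at this concentration is unlikely to kill many washed cells, and the usual percent or less of dimethyl sulfoxide is harmless. Pelleting and dilution also remove most of the compound before plating. Light-only and dark-compound dishes would document these points, and we would expect both to stay near 10^7.

So we report a 4-log reduction, about 99.99% killing, for aloe-emodin at 32 μg/ml with 72 J/cm² of 435 nm light.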